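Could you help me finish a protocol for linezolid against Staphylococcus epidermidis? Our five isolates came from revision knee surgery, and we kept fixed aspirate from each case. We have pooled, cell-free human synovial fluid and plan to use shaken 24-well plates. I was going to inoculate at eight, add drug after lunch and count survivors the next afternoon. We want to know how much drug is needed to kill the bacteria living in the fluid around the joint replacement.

Let measured aggregate size decide when the linezolid goes in. Aggregates grow as you wait, so dosing after lunch could mean treating different sizes in different isolates, and size may affect survival.

Examine each entire aspirate for visible clumps, then use SYTO 9 and confocal imaging to measure aggregates at their widest. Those measurements are your targets.

Next, run each isolate without drug in your own plates and fluid pool, starting at 10^5 CFU/ml, 37°C and 200 rpm. Image from the first hour until well beyond the sixth. S. aureus in bovine fluid gives 5–30 µm aggregates near 6 hours and visible clumps near 9, but experience differs among labs, and you have changed both species and fluid.

Schedule one treatment at the microscopic target and a second after clumps appear, if they do. Add an equal volume of double-strength drug in synovial fluid. Disperse and count parallel wells at dosing, then treated wells 24 hours later. Report the sizes separately before drawing any overall conclusion.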